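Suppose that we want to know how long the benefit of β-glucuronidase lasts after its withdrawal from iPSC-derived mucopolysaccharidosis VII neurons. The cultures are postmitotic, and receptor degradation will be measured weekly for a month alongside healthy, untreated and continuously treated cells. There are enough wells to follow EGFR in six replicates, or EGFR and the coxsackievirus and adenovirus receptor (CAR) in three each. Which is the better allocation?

Dilution of the enzyme by cell division is an obvious worry, but these cells no longer divide. The choice turns instead on whether a single tracer can represent traffic that moves along several routes. Replication sharpens an estimate for the route sampled and reveals nothing about the rest. If the tracer's route works regardless of disease, health, rescue and relapse all look alike.

The first design runs this risk with EGFR. Degradation would appear normal for the whole month, even in untreated cells, and the return of the defect would pass unseen.

Choose the second design. Neurons with this disease can dispose of EGFR normally while failing to degrade CAR, and enzyme replacement corrects the failure. Progenitors do not show it. The selectivity probably reflects CAR's dependence on lipid rafts for uptake, but it rests on little evidence and needs confirming in the line at hand.

Expose separate wells to EGF or recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then transfer to ligand-free medium at 37°C. Begin with harvests at 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, tuning them on healthy neurons. Confirm rescue before withdrawing enzyme, then record the week in which the rescued receptor begins to persist again.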